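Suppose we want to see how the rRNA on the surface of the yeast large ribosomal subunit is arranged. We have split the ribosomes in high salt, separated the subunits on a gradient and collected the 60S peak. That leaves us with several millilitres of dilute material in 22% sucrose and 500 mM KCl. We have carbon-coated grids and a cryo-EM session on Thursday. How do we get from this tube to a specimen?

Keep about 12% sucrose while you concentrate, and about 1.2% in the drop you freeze. You will be tempted to wash it all out for better contrast, but free subunits can then clump and lose order at their surface, the very part we want. Continuous carbon does not guarantee protection.

So dilute the pool once, sixfold. For each solute, the diluent needs (6 × target − pool)/5, which here means 10% sucrose and, to reach 100 mM KCl, 20 mM KCl. Include 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT. Ultrafilter to about 2 µM, then dilute tenfold into sucrose-free grid buffer just before plunging.

When your map arrives, inspect the outside separately, since even a 2 Å core can have a damaged periphery. If expansion segments are missing, prepare the sample again with more sucrose before you call them flexible.

These amounts rest on limited experience with human 60S. For yeast, freeze grids on either side of 1.2% too, and check both clumping and contrast.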